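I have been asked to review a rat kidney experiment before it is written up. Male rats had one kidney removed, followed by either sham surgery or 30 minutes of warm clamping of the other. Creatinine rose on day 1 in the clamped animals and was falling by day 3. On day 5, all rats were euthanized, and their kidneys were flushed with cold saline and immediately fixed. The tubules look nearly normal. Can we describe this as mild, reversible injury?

The cold saline makes me pause. Given at the start of brief ischemia, it can cause worse, longer-lasting injury than warm clamping, and I would then prefer preservation solution at 4 °C. Labs disagree on that effect, so I would check it with a direct comparison.

Here, though, saline entered only after death, just before fixation. These kidneys held blood throughout clamping, and every creatinine sample preceded the flush. I will do the usual comparison against shams, with blinded necrosis scoring, and describe the course as mild and reversible.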